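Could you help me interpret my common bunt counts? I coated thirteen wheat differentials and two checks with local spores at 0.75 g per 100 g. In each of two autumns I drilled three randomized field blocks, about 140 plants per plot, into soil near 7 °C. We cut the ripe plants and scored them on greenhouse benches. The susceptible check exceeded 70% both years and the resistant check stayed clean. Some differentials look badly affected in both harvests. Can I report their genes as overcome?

Your plants went from sowing to ripeness in the field, which is the setting where the usual 10% cutoff applies. That cutoff becomes unreliable when inoculated seedlings receive long, constant artificial cold and then grow indoors, because some resistances can fail there while holding outside. Your heads were already bunted or healthy when they reached the benches, so you can read the counts in the standard way.

1. Confirm that everyone scored a head as bunted when it had even one bunted spikelet. Overlooking partly diseased heads would make lines appear too resistant.
2. Work out 100 × bunted heads / total heads for each plot. Average the three blocks for each line, keeping the years separate, and look into any plot that disagrees sharply with its replicates.
3. Report the checks. A susceptible check below about 50% would cast doubt on the passes, but yours shows ample disease pressure in both years, and your resistant check behaved properly.
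4. Declare a gene overcome if its line exceeds 10% in both seasons. Your badly affected differentials need no further confirmation if they clearly meet that rule.
5. List a gene as effective if its line stays at or below 10% in both seasons.
6. Give any line that sits close to the threshold, or changes sides between years, another autumn in the nursery with the same inoculum and layout.

In the report, give the origin of the spores and the yearly incidence for each line. If the spores were pooled, mention that a rare virulent race could have gone unnoticed. Your conclusions cover this common bunt inoculum, so dwarf bunt and collections from elsewhere would require separate trials. Within that scope, go ahead and report the repeated failures as overcome, and choose parents from the lines that held.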